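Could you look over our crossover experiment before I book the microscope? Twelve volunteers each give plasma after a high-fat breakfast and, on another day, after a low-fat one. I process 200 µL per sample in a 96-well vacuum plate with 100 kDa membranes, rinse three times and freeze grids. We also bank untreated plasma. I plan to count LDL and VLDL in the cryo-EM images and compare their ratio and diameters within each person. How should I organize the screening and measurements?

Move the LDL measurements to your banked plasma, and drop the image-based ratio. Your wells retain antibodies, fibrinogen and part of the albumin despite rinsing. That protein lies above and below each particle in the ice, hiding LDL while leaving VLDL visible. Pairing samples won't restore the missing particles, and residual protein may vary between wells.

I would send aliquots for NMR, or pilot density ultracentrifugation if you need pictures of LDL.

Next, screen a few plate samples and use their counts to decide how many images to take. Accept grainy grids provided the ice is thin and vitreous and you can pick out solid 30–80 nm spheres. Call those VLDL-sized, since chylomicron remnants overlap them after meals. Treat 18–25 nm spots as unconfirmed, and expect small vesicles only now and then.

If the larger particles need better definition, put samples from both visits through a 35 nm size exclusion column. It cleans the background but takes much of your LDL away.

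The evidence for masking is only qualitative, so include a control with matched amounts of purified LDL in buffer and in rinsed plasma.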